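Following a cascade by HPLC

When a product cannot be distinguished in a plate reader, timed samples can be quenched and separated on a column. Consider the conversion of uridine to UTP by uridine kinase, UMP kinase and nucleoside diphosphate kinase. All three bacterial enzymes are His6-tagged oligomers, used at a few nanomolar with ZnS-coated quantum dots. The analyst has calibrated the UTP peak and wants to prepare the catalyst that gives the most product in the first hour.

Each oligomer carries several tags, so it bridges dots, binding so quickly and tightly that arrival order probably fixes its neighbors. Pathway order therefore tends to outperform premixing, while reverse order does worst. Add uridine kinase to the buffered dots, then UMP kinase, then nucleoside diphosphate kinase, mixing gently and waiting 10 minutes after each. For a further gain, add one third of the dots before each enzyme, spacing all additions by 10 minutes. Results vary between laboratories, so compare both preparations with an equally concentrated premix, unshaken and in triplicate.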